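Cell types share genes, so an identifier that works in one survey can select different cells in the next. It can do so in two ways.

It may add a population. The surface protein CD115 is used to recognize macrophages, but in the mouse abdominal cavity some apparent dendritic cells also display it. Staining for another protein, RELMα, helps to divide the mixture.

It may also substitute one. The G42 reporter marks rapidly firing neurons in mouse neocortex, yet in an olfactory region it marks cells with broader spikes and slower firing. Anyone trusting the label assigns them properties that they lack.

Try this exercise.

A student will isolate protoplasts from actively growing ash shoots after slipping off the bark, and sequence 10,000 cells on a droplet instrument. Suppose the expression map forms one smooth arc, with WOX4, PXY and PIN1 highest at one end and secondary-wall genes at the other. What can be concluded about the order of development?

The solution is that the order remains open. The three genes serve as the identifier, and the barkless shoot is the unfamiliar territory. Substitution is the main danger, since few cambial initials should remain and, in poplar, ray parenchyma expresses all three. The arc could join two endpoints, with similar ray and axial precursors between them. Reading it from end to end would reverse the ray lineage. Other laboratories' findings are inconsistent, so in ash this needs testing.

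Unlike the immune mixture, this should not be settled with one more stain, since in situ signal near the cambium fits rays too. The student should microdissect rays, vessels and fibers in triplicate, taking rays from the center of tangential sections to avoid overlapping fibers. Clusters are named where whole-transcriptome correlation and shared upregulated genes concur. If the marker-rich end matches rays, its arrow should point toward that end.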